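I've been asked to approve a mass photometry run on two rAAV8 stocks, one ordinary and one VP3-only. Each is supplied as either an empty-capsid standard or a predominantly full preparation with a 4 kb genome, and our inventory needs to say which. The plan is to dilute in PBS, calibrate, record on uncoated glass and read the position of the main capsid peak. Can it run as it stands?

Comparing different particles on a surface makes me pause, because their behaviour there can generate signals that look like extra species. With rAAV8, repeated binding and unbinding probably produces the broad counts below 2 MDa. A blank won't remove them, and after heating they can make VP3-only capsids seem the more fragmented type.

To mislead me, though, those counts would have to feed into the answer. I only need to know whether the dominant capsid peak lies near 3.7 MDa or more than 1 MDa higher. Both stocks may well show the low-mass spread, and a little noise may reach the empty window, but that cannot turn a predominantly full preparation into an empty one.

I'll approve the plan unchanged, and enter each stock as empty or full from its peak position.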